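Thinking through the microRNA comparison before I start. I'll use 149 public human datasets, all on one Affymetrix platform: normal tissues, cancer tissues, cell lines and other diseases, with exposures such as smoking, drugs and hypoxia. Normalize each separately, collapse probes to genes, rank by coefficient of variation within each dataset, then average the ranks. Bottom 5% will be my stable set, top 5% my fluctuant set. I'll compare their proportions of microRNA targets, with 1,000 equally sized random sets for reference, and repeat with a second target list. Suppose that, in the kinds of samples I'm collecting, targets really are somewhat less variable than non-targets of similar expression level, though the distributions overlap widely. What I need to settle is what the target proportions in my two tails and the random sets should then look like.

If this comparison misled despite well-behaved random sets and agreement between target lists, the fault would probably lie in the variability ranking, which neither check examines.

One candidate is that cancers and cell lines create an association absent from normal tissue. Ranking within datasets stops a few highly variable studies from dominating, so the distortion would have to recur across many. More importantly, the supposed effect already holds in the kinds of samples being collected. Their composition limits claims about normal tissue alone, but does not change the expected result here.

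The other candidate is expression level, since the effect is defined among similarly expressed genes while the tails are unmatched. With the usual log2 values, dividing by the mean favours well-expressed genes in the stable tail. Reversal would require those genes to be target-poor enough to outweigh the real effect. Some are, notably ribosomal protein genes with short 3′ UTRs, but they should be a minority of roughly 1,000 genes, and targets generally tend to be reasonably well expressed. Expression is therefore likelier to alter the size of the contrast than its sign. On unlogged values, silent genes at steady background could crowd the stable tail, so removing undetected genes and comparing within expression bins is worthwhile.

The expected pattern is the highest target proportion in the stable set, the lowest in the fluctuant set, and random sets between them, centred on the proportion among all analysed genes. Wide overlap still permits a clear contrast, because tails magnify small shifts. As a rough illustration, with 40% targets overall and a shift of 0.3 standard deviations in the ranking score, the stable tail would hold about 55% targets and the fluctuant tail about 26%, while most random sets of 1,000 would fall between 37% and 43%. The second list should show the same ordering around its own baseline.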